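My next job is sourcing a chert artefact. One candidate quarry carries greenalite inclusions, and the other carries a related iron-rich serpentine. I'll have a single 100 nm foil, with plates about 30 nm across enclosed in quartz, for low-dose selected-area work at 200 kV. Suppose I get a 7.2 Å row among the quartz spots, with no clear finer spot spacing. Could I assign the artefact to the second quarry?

The two candidates share their obvious signal, so everything rests on a faint one seen through a much larger crystal. In that arrangement, the host's reflections dominate and twice-diffracted beams clutter the pattern. Failing to pick out a subtle feature then means little.

Both silicates give about 7.2 Å. What marks greenalite is its roughly 23 Å superlattice, and with 70 nm of crystalline quartz in the way I could overlook it and name the wrong quarry.

Quartz is known to amorphize faster than greenalite at this voltage, though not why, so I should erase its pattern before judging. With only one foil, I'll image the textures first. Then I'll illuminate the selected area until the quartz leaves just a halo near 4 Å, starting on an expendable plate because the other silicate may not last as well. If it fades, I'll need low-dose nanobeam on plates spanning the foil. Otherwise I'll examine several plates edge-on in different orientations, with camera length and beamstop set to reveal spots 0.43 nm⁻¹ apart. Finding 23 Å alongside 7.2 Å would favour the first quarry, and only its consistent absence from clean patterns would favour the second.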